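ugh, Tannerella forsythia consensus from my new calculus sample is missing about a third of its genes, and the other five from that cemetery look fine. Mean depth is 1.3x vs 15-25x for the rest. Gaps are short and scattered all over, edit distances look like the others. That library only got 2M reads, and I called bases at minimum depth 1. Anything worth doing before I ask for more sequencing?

Nothing looks wrong, so go ahead and ask for more sequencing. At 1.3x, randomly placed reads leave about 27% of positions uncovered, and real libraries do a little worse. Short, scattered gaps with normal edit distances fit that well, and will make many genes fail a presence cutoff.

Three quick things will help with the request:

1. Check library complexity with the duplication rate and preseq lc_extrap, although extrapolation from so few reads is rough. If it looks likely to saturate early, make another library from the extract, or consider capture.
2. Size the run. If 1.3x is after deduplication, 15x needs about 23M reads in total, so I'd ask for 30-40M to allow for rising duplication.
3. Set the current consensus aside for trees and gene content. At minimum depth 1, any damaged base or sequencing error can become a SNP. If you need a provisional result, place the sample on the tree of the other five using only their known transversion SNPs.

When the new data arrive, merge runs from the same library before deduplicating. Then call all six alike, with a minimum depth of 3-5, 90% allele agreement and damaged ends trimmed or masked. Genes that remain empty at 15x are the ones worth investigating as real absences.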